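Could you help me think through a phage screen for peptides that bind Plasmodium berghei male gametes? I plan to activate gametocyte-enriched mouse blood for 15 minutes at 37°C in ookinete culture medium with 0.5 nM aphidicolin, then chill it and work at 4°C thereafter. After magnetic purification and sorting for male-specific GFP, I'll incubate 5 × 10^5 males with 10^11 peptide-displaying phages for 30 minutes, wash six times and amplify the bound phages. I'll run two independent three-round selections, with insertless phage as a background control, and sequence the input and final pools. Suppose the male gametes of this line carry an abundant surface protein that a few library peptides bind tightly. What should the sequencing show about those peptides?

If I follow a male gametocyte through this, it starts inside a red cell, waiting for signs of a mosquito. The medium supplies the chemical cue, raised pH or xanthurenic acid, but it also needs a temperature drop of roughly 5°C or more. At 37°C, it spends those 15 minutes effectively still in the mouse. Chilling carries it briefly through the permissive range, but egress and exflagellation take roughly 8 to 15 minutes near 20°C and stall at 4°C. It still contains haemozoin and GFP, so both purification steps accept it, and it meets the phages wrapped in host membrane.

Could aphidicolin also trap it? I doubt it. Egress does not depend on DNA replication, and 0.5 nM is roughly a thousandfold below usual inhibitory concentrations.

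I also wonder what happens if it does activate. Free microgametes leave the haemozoin behind, so the magnet would mainly retain residual bodies and cells that have not released their gametes.

I therefore expect little or no enrichment of those tight binders, because their target is hidden. The final pools should favour infected red cell binders and fast-growing phages, possibly in both selections and above insertless background. I would activate at 19 to 21°C, confirm exflagellation in a drug-free aliquot, and check that the sorted males have lost their TER-119-positive host membrane and display a gamete surface marker. For free gametes, I would collect the magnetic flow-through. With the surface exposed and subtraction against unactivated cells, those peptides should rise strongly in both selections.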